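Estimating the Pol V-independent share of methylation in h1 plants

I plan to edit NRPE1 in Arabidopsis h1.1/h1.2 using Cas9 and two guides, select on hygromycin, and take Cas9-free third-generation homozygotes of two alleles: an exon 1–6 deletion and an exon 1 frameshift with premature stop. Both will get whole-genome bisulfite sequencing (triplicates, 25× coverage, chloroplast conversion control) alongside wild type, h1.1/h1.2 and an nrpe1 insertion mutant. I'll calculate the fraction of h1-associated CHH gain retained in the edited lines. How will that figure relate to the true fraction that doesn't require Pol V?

The retained fraction measures Pol V independence if the edits abolish activity, earlier methylation has had time to disappear, and the subtraction uses the right baseline.

Residual NRPE1 would inflate the figure. If the true fraction were 30%, alleles preserving a fifth of the Pol V-dependent gain would give 44%. An exon 1 frameshift can sometimes be bypassed by downstream initiation, but deleting exons 1–6 removes conserved amino-terminal structure needed to build a working polymerase. Substantial activity from that allele is very unlikely. Agreement between the two alleles, with canonical Pol V targets falling to the insertion mutant's level, would settle the matter.

Carryover is the next possibility. CHH methylation has no symmetric template and must be restored after replication. Without restoration it roughly halves at each division, leaving about 0.1% after ten. Third-generation homozygotes have passed through at least a few tens of divisions without Pol V, so inherited CHH marks are negligible. Methylation that CMT2 continues to deposit properly belongs to the independent share.

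The baseline matters because Pol V loss also removes methylation already present in wild type. For example, with wild type at 10%, h1 at 20%, nrpe1 at 4% and the triple mutant at 7%, the gain retained is 3 points out of 10. Subtracting wild type from the triple mutant would instead give a negative value. The design already includes the necessary nrpe1 control. Non-conversion, typically below roughly 1%, largely cancels in these differences, and 25× coverage is ample when cytosines are pooled across regions.

The figure should therefore closely approximate the true Pol V-independent fraction, with both alleles giving similar values. It should be calculated over the same regions as (edited h1 minus nrpe1) divided by (h1 minus wild type), giving 30% in the example.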